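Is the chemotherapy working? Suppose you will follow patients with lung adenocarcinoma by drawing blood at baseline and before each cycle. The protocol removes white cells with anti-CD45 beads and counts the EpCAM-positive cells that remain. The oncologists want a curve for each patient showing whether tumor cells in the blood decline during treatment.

The anti-CD45 beads can remove part of what you mean to track. Imaging shows CD45-positive circulating tumor cells in lung cancer, amounting to roughly 20–40% of imaged tumor cells in some settings. The share varies too much for a fixed correction, so a falling curve need not mean a falling total.

Leave out the beads. At each visit, Fc-block mononuclear cells from 5 mL of blood and stain for viability, EpCAM and CD45, with CD3, CD14, CD16, CD19, CD20 and CD56 pooled as a lineage channel. Take live, EpCAM-positive, lineage-negative cells whatever their CD45 signal. This restores only some of the missing cells, at unknown purity.

Hold lineage-positive, EpCAM-positive events in another tube, since tumor cells in some other cancers bear CD3, CD14 or CD16. Image both fractions alongside equal volumes of healthy blood. Leukocytes can pass for tumor cells in pictures, so confirm by copy-number profiling where you can.

Plot the candidate subsets separately from baseline onward, and consider all of them before reporting a decline.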